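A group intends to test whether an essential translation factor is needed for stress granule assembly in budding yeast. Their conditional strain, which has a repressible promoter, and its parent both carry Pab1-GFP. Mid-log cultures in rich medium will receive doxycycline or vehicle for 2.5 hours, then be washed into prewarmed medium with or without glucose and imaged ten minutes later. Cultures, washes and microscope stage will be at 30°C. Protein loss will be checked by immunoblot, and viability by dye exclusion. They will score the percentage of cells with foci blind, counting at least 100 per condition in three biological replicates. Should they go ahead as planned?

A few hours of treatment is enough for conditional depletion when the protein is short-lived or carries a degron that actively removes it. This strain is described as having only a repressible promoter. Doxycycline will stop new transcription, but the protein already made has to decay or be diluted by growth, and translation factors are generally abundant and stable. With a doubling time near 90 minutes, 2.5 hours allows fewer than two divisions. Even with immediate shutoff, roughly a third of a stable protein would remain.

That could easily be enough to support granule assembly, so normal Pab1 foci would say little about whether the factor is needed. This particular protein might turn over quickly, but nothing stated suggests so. What matters for the decision is whether leftover protein could mislead them unnoticed. The immunoblot is there to prevent that. If much of the factor remains, they will know not to call it dispensable, and if it is largely gone, the concern disappears. My estimate from an assumed doubling time is no reason to postpone an experiment that measures the real amount.

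The opposite error would be to blame missing granules on the factor when something else had prevented them. Repressing a promoter requires no temperature shift, and with everything held at 30°C the cells meet starvation without prior heat stress. Comparing the parent in doxycycline and vehicle isolates the drug's own effect, while the viability stain checks for death. The starved parent also shows whether ten minutes produces a response, and the washes with glucose expose foci caused by handling or depletion alone.

With blind counts from three independent cultures, a substantial requirement for the factor should be visible and interpretable. I would go ahead with the experiment as written, including the 2.5-hour treatment.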